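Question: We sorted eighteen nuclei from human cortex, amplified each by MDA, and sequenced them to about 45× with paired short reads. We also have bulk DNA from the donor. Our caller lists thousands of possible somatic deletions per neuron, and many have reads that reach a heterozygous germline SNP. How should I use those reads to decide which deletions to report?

Best answer: Allow one reference-looking read on the deleted haplotype, allow no deletion reads on the opposite haplotype, and fit a separate support cutoff for every neuron. Aligners sometimes misplace or wrongly clip true junction reads, so insisting on spotless linkage throws away around 30% of real deletions.

First recount support against a consensus of the clipped sequence. Require two supporting reads, and apply the haplotype rule at every linked SNP. Drop candidates present or poorly covered in bulk, those with over 40% inverted supporting pairs, and those whose internal heterozygous SNPs average over 10% minor allele fraction.

The allowance lets extra chimeras through, which is why the cutoff matters. Let T(c) be candidates with c supporting reads divided by positions with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and nonnegative parameters. Report calls at or above the lowest cutoff where ΣE/ΣT, summed from there upward, is below 0.1. Exclude neurons with failed fits or no decay, and regard kilobase calls as provisional.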